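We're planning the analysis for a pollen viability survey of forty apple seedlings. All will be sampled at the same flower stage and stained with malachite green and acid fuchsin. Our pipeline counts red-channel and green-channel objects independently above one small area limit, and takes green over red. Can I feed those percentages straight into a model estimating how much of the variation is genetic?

Most people would ask about flower age, but you have matched that already.

I would look instead at how an object qualifies for counting, which is by geometry alone. Such rules admit unrelated things, and if samples differ in how many they contain, the error looks like biology. In gels, for instance, droplets trapped in pores get treated as walls, so one formulation can falsely seem to have finer pores.

The possible intruders for you are small fuchsin-stained blobs, probably extruded cytoplasm. Certain grapevine genotypes carry them, and they raise the green count while leaving red unchanged. For apple this is only a suspicion, but your model would read a consistent tendency to form blobs as genetically higher viability.

Before modelling, look through raw images from every seedling and measure aborted grains, viable grains and any blobs. Keep the red limit beneath the smallest aborted grains, and move the green limit to just beneath the smallest viable grains in the population. Recount, inspect what disappears, and check against hand counts seedling by seedling, because a pooled correlation can conceal a few inflated genotypes.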